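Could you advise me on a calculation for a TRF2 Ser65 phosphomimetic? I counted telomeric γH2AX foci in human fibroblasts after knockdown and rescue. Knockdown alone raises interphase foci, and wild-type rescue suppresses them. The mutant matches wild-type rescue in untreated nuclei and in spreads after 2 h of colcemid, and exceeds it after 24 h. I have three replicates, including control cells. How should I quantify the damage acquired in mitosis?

Subtract each line's mean at 2 h from its mean at 24 h within each replicate, then report the average difference and its spread. This would undercount mitotic damage if a substitution shortened the usual four-hour lag, which shows up as extra 2 h foci despite normal interphase nuclei. Your mutant matches the rescue in both measurements, so its deprotection still needs prolonged arrest and the ordinary calculation holds. Plot your control cells alongside, because overexpressed wild-type TRF2 suppresses the arrest response and your mutant may simply permit it.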